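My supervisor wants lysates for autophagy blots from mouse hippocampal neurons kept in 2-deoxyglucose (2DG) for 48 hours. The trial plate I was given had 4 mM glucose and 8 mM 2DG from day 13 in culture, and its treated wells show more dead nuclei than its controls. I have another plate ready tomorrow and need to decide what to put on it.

Most people would halve both sugars to soften the treatment. I expect that to kill more neurons, because at a fixed 1:2 ratio survival worsens as glucose falls, even to levels tolerated without inhibitor. I will go up to 10 mM glucose with 20 mM 2DG, keeping 4/8 for comparison and giving each a glucose-matched mannitol control. The safe boundary is poorly established, so I will score propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei through 72 hours. Before making lysates, I need control-level survival and an early drop in NADH/NAD+.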